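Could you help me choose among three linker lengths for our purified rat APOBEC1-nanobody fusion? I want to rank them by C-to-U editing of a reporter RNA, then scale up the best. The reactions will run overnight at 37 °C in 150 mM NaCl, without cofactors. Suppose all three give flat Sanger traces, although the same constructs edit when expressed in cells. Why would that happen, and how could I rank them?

Activity in cells doesn't guarantee activity in physiological buffer. Once purified, these fusions can lose all Sanger-detectable editing at 75 mM NaCl or 25 °C. The reason is unsettled: salt may weaken RNA binding, or a small slowdown may hide already feeble activity.

Retest equal enzyme concentrations overnight at 37 °C, matching total NaCl at about 20 mM. Labs' experiences differ, so add 75 mM, 150 mM, 25 °C and no-enzyme reactions. Stop them by denaturing extraction, as ice and salt may leave some activity. Rank the linkers by edited fraction under one shared condition that works.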